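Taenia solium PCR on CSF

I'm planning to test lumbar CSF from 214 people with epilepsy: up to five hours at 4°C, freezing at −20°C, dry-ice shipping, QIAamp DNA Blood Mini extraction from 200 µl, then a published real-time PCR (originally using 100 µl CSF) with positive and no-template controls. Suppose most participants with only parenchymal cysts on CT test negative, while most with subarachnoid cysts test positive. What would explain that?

Let's start with what the extraction expects. The kit was built around blood, where DNA is abundant and long. CSF contains little DNA, and the parasite's share may be largely free fragments, which a column without carrier can recover less efficiently. We could therefore lose some borderline positives. But the kit is routinely used for body fluids, CSF carries few inhibitors, and our subarachnoid positives show that parasite DNA survives this workflow. Using 200 µl rather than 100 µl should, if anything, help, given comparable elution and template volumes.

What about handling? A few hours at 4°C followed by freezing and dry-ice shipping is gentle on DNA. To create our pattern, degradation would have to strike the parenchymal samples selectively, although both groups are treated alike. A modest shared loss would separate them only if one group already had much less target.

So we ask why it would. Subarachnoid cysts sit in the fluid we are sampling, can be large, and shed material that circulates to the lumbar space. Parenchymal cysts are usually small and enclosed by brain tissue and a host capsule, so little of their DNA reaches CSF. If some lesions are calcified, those parasites are dead and have even less to release. A 200 µl aliquot may then contain too little target to detect, even with excellent extraction.

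The likeliest explanation is cyst location: the PCR detects parasite DNA that reaches lumbar CSF, making it sensitive for subarachnoid disease and insensitive for purely parenchymal disease. We should report sensitivity separately for the two groups, and a negative PCR should not overturn a parenchymal diagnosis supported by imaging.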